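Imaging a worm's scavenger cells is meant to reveal neuropeptide release, since they collect the fluorescent peptide that neurons secrete. Yet stimulated neurons can dim without the scavengers brightening, probably because other neurons supply peptide constantly and the scavengers digest it.

Choice analysis in mice has a related weakness. Attentive animals tend to switch sides after an error, but inattentive spells spent choosing one side supply so many errors that the pooled trials can suggest repetition. In each case, a combined reading can conceal one contributor's response.

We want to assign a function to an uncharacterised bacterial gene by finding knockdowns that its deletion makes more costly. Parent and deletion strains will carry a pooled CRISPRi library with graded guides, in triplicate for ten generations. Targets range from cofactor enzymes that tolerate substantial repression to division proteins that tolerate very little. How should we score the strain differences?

Any single score per gene merges guides that may respond unequally, and those showing no difference water down the rest. For the division genes, most guides push both strains to the fitness floor. Weak guides carry the information, as the stimulated neurons and attentive trials do. Area between curves would approach zero, perhaps discarding the best clue to function. Unlike attention, guide strength needn't be inferred from the outcome, so the informative end can be scored directly.

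1. Fit log2 fold change, relative to non-targeting guides, against predicted strength scaled from 0 to 1. Leave the intercept free.
2. Calculate deletion minus parent, both averaged over strengths and at zero strength.
3. Bootstrap 95% intervals, including replicate variation.
4. Report every gene for which either interval excludes zero, noting which score found it.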